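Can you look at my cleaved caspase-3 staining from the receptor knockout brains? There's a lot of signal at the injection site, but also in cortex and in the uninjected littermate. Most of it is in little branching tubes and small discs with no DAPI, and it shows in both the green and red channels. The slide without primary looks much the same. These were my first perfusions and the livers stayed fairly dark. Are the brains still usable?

Very likely, yes. Your description fits autofluorescent red blood cells left in vessels by incomplete perfusion, especially given the dark livers and no-primary result.

1. Check that the sections are intact with crisp nuclei, since fixation may also be uneven.
2. Restain spare sections with a far-red secondary and quench with TrueBlack or 0.1% Sudan Black B in 70% ethanol. Test one first, as Sudan Black can add far-red background and dim GFP.
3. Include a positive control, and count only cells with a nucleus and no signal in an unused channel. Reassess the injection site this way.

If background persists, use DAB after a thorough peroxide block. Next time, keep the needle in the left ventricle, open the right atrium and flush with heparinized PBS until the liver pales before fixing.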